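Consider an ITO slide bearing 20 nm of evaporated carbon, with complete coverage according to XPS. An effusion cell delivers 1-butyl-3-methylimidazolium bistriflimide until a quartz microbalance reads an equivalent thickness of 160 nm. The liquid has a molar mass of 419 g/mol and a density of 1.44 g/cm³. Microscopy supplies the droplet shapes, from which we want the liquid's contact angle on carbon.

A droplet's shape reflects the surface beneath it when imaged. XPS described that surface before dosing. Equating the two requires the carbon to survive, yet ionic liquids can lift it away.

One monolayer measures h = [M/(N_A ρ)]^(1/3), with molar mass M, Avogadro's constant N_A, and density ρ. Here h ≈ 0.78 nm, so 160 nm is about 200 monolayers, enough to expect exposed ITO. Some liquids need only 100.

It follows that we must inspect between droplets after deposition, using SEM for ITO grains and AFM for 20 nm steps, and reduce the dose on fresh slides until neither appears. Only then does the angle describe carbon.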